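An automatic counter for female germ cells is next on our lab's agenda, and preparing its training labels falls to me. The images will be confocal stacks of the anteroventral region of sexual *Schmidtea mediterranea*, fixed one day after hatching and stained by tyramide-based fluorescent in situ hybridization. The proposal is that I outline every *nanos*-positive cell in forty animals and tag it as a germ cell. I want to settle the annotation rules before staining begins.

The model will learn whatever I call a germ cell, so the definition matters more than tidy outlines. In this material, about three of every five *nanos* cells have no visible *piwi-1*, the marker shared by germ cells and neoblasts. A counter that copied the proposed labels perfectly would return around 2.5 times the double-positive number, and testing it against more of my labels would never reveal that.

What would those extra outlines contain? The cells also lack the germline marker *klf4l*, and my bet is on cells outside the germline, perhaps neurons from the nearby brain or cells with nonspecific probe signal, with early germ cells too low in *piwi-1* to register as the less likely alternative for some. I should therefore avoid naming that class either "neuron" or "background."

Before processing all forty, I will stain several one-day-old animals for both transcripts and measure what share of anteroventral *nanos* cells carries *piwi-1*. In each stack I will look for clearly stained neoblasts at the same depth. Stacks without them must stay out, or I would be teaching the model our staining failures.

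Next I will mark *nanos* with the other channel hidden, judge *piwi-1* independently, and combine the calls. The model will need both channels as input, since the distinction rests on both.

Would requiring *klf4l* make the labels safer? It would reject close to half of the female double positives, so I will not require it or use it instead. If we later need to name the extra cells, I can add a pan-neuronal marker and a second probe against a separate stretch of *nanos*.

I will request two-color staining. Provided the first animals show the expected gap, I will try training on two classes, "double-positive" and "*nanos*-only, unidentified," and have the counter report each separately.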